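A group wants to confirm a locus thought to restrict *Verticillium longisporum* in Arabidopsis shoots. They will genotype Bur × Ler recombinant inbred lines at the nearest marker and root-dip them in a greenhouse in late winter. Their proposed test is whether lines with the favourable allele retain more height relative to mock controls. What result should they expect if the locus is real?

Begin with development time, D. In this cross and season, slow families are both more stunted and less colonised. With standardised variables, write relative height as H = aD + e and colonisation as C = bD + f. The coefficients a and b are correlations with D, and both are negative.

Because the residuals e and f are uncorrelated with D, it follows that r(H,C) = ab + cov(e,f).

The product ab is positive. Thus, even with unrelated residuals, more colonised lines would retain more height. These families do show that weak tendency, despite separate loci for the two traits, and development is the likeliest explanation. A real resistance allele therefore need not make plants taller.

The equation requires three measurements: mock days to maturity, relative height, and percentage of shoot tips with outgrowth on agar at first silique maturity. Bootstrap the partial correlation, (r − ab)/√[(1 − a²)(1 − b²)], to see what remains beyond development.

Confirm the locus by testing the marker against colonisation itself. Keep the unadjusted test beside any maturity-adjusted one, because adjustment can hide a locus linked to development genes.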